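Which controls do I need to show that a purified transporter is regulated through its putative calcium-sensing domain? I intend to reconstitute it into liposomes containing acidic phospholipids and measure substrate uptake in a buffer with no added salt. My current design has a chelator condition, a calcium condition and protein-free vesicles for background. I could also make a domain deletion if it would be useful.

Make the deletion, and above all add magnesium to both conditions. Empty vesicles cannot tell you whether the uptake assay simply needs cations. With human citrin in salt-free anionic liposomes, chelating calcium can eliminate transport, and restoring it can look like activation even without the sensor. Magnesium removes that false response. The mechanism is open, and your protein should be considered at risk until checked.

Try 20 mM HEPES at pH 7.4 with 5 mM EGTA and roughly 1.5 mM free magnesium, a provisional amount. Compare zero added calcium with 1 mM free calcium (around 6 mM total), matching pH and free magnesium after allowing for EGTA binding.

If magnesium is a substrate, cofactor or blocker of your transporter, first divide one batch among EGTA alone, EGTA with excess calcium, EGTA with 1–2 mM free magnesium, and EGTA with both. Full uptake in EGTA alone means you are unaffected.

Should calcium still stimulate with magnesium present, increase the magnesium. Conclude sensor regulation only when the stimulation holds and an active deletion shows none.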